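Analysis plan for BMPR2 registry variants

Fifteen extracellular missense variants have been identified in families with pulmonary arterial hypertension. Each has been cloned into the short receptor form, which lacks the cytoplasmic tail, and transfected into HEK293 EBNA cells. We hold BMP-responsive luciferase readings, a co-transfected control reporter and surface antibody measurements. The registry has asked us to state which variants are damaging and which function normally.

A reporter signal appears only after the host cell has folded the receptor and delivered it to the surface. Production cells may do this unusually well, and a defective variant can look normal there in both signalling and staining. No normal call will therefore rest on our existing data.

1. We will retest the panel, including every apparently normal variant, in pulmonary artery endothelial cells and a liver-derived line. This step matters most.

2. We will flag changes at glycosylation sites, cysteines and buried positions as possible folding defects.

3. Each host will receive wild type, empty vector, benign variants, a binding-defective variant and, where available, a mild folding or glycosylation mutant. A host in which that last control looks normal cannot support normal calls. Binding controls cannot serve this purpose, because they also fail in production cells.

4. We will first establish a wild-type signal. Full-length BMPR2 may express too poorly, so we will retain the short form, which cannot assess tail variants. Because it signals without added ligand, we will titrate DNA below saturation, serum-starve and include unstimulated wells.

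5. Constructs, readout and timing will match across hosts, with surface expression measured in each. After correction for transfection efficiency, activity within each host will be (variant − empty vector)/(wild type − empty vector).

6. Thresholds will come from each host's benign and pathogenic controls. A functionally normal call requires passing in both non-production hosts. Failure in both is damaging regardless of the EBNA result. Other patterns will be reported as host-dependent or indeterminate.

7. Where hosts disagree, we will compare surface-to-total receptor ratios and glycan maturation.

The evidence for masking is narrow and may partly reflect assay differences, and the folding explanation is untested. Our matched assays will check for it in this panel. EBNA cells remain suitable for making protein and detecting strong binding defects.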